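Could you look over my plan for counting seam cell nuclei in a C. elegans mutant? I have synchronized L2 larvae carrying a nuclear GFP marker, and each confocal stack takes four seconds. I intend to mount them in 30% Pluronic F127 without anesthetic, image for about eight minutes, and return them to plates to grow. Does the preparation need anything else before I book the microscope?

This gel falls short when the animals are adults. They crawl through it at around 120 µm every five seconds, and still manage about a fifth of that with 40 µm spacers. Holding them to a micron or two takes 30 µm spacers, which roughly halve their thickness and are well tolerated briefly. Your animals are L2 larvae, which the gel holds by itself, so go ahead without spacers.

Keep the 30% w/v solution at 4°C. Pick about ten larvae into 10 µL of buffer on a slide, then put cold solution around the drop and on a coverslip. Lower the coverslip gel side down and flatten the gel gently, finishing within two minutes. Let it set at room temperature and collect your stacks. Afterward, lift the coverslip, dissolve the gel in buffer, and pipette the larvae onto a plate.

Labs have had mixed experiences with gel mounting, so confirm that a nucleus stays put between frames four seconds apart in several animals. Keep some unmounted siblings for comparison after recovery.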